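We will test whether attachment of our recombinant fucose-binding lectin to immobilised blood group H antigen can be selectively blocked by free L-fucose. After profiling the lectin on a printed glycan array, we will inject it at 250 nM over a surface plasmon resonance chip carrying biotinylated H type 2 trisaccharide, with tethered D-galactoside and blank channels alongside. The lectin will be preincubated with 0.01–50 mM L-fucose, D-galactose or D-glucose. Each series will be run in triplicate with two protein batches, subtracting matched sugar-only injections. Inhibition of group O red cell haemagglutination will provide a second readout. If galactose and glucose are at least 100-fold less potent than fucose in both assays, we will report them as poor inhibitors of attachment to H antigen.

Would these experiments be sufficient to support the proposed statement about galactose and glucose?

The proposed statement is a narrow one. It concerns how well two free sugars compete with H antigen for the lectin, and both assays measure that competition directly. The glycan array and galactoside channel could not establish this alone, because a tethered sugar may be presented differently from one in solution, but the authors do not rely on them for that purpose.

The most obvious source of error is the refractive index of 50 mM sugar, which could produce a signal large enough to obscure inhibition. The matched sugar-only injections and blank channel account for this. Another concern is that a multivalent lectin may cling so tightly to a dense surface that no monosaccharide competes well, making galactose and glucose look weak for an uninteresting reason. However, fucose faces the same surface and lectin concentration, and the claim will be made only if it succeeds. Agreement with haemagglutination would also make a peculiarity of the chip or linker unlikely, since red cells present the antigen in its natural setting.

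The concentration range sets a limit on what can be shown. If galactose and glucose fail to reach half inhibition at 50 mM, fucose must reach it at about 0.5 mM or below to establish a hundredfold difference. The series extends well below that value, and a weaker fucose result would simply leave the stated criterion unmet. A lower bound on the potency ratio is enough, so complete curves for the weak competitors are unnecessary. Nonspecific inhibition at high sugar concentrations would tend to narrow the gap, while triplicates with two protein batches guard against a stray run or an unusual preparation.

I am confident that these experiments, if they meet the stated threshold in both assays, would support describing galactose and glucose as poor inhibitors of attachment to H antigen. The authors should proceed as proposed.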